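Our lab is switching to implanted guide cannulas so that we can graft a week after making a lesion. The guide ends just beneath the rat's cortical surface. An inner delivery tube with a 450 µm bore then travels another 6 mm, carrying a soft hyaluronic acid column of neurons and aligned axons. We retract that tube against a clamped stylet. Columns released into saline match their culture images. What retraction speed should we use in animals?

Retract slowly, but pay more attention to those 6 mm beyond the guide. There your open tube advances through brain, which can intrude into the bore and ram the column against the stylet. No withdrawal speed will undo that, and saline cannot reveal it. Positioning the column level with the opening still leaves it taking the force.

Give the inner tube a tear-open jacket. Heat-seal one end of thin, close-fitting polyurethane tubing, shorten the seal to 0.5 mm, and cut through it three times along the tubing's axis. Slide the sterile jacket on after loading. At the target, lock the delivery tube and pull the jacket up to open it. Then remove both with the stylet still clamped.

Your guide must accommodate roughly 150 µm of extra diameter, and the jacket must protrude above it for gripping. Try the whole assembly in a gel phantom first. The benefit has not been quantified and your hardware differs, so also collect a few brains right after surgery and look for full-length axons in thick, cleared slabs.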